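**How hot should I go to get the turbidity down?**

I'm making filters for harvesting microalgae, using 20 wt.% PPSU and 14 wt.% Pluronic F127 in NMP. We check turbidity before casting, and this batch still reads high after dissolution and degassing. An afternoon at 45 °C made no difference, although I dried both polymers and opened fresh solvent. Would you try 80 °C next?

Try the freezer. Heating drives this blend apart, and your composition has two phases from 20 °C up to NMP's boiling point, even with dry ingredients. Gently remix any layers, seal the flask and take it to about −16 °C. It may gel. Overnight is a starting guess, so extend that if haze survives. Let it reach 20–25 °C unopened and unheated, then cast promptly with room-temperature tools once it is clear. The clarity is temporary, but separation restarts slowly. Evidence across polymer grades is lacking, so try a vial first.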